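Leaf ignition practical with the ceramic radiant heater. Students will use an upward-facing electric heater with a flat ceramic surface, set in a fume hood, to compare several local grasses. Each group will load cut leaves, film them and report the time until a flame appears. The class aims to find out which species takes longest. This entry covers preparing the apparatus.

1. Fit 2-mm wire mesh 1 cm above the surface. Grass ignites instantly on a 500 W epiradiator's disc, whereas this gap gives species-dependent delays of about one to four seconds.
2. Start from 370–400 °C at the empty mesh and 0.1 m/s upward airflow. These are epiradiator settings, unproven on ceramic heaters.
3. Weigh 0.2 g of 2-cm pieces, since less may not ignite.
4. To check the transfer, film about five driest and five wettest samples in each position at 25 frames per second.
5. Keep the mesh unless surface delays are repeatable and clearly exceed loading time.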